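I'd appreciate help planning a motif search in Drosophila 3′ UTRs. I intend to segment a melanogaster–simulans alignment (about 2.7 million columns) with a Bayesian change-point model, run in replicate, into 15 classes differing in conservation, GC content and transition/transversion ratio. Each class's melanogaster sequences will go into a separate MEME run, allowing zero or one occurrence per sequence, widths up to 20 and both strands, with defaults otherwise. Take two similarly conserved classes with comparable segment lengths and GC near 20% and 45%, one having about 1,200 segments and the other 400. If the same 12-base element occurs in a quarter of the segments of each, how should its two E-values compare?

MEME's E-value estimates how many equally good motifs would arise in random sequences of the same number and length. By default, background base frequencies come from each input set, so the 20% GC class is judged against an AT-rich background. Skewed composition alone should therefore not create significant motifs. Real repeats can still score well, but would appear as recognisable motifs of their own.

Evidence accumulates with each occurrence, and you have about 300 sites against 100. At equal information per site, the negative log E-value would be roughly three times larger in the bigger class. Composition adjusts this: an AT-rich element earns less per site at 20% GC, and a GC-rich one earns more. Only a very AT-rich element, with the bigger class also being the AT-rich one, is likely to bring them close.

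Expect the 1,200-segment class to give an E-value many orders of magnitude smaller, despite identical prevalence. To compare the classes biologically, use the fraction of segments carrying the element relative to each class's chance expectation.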